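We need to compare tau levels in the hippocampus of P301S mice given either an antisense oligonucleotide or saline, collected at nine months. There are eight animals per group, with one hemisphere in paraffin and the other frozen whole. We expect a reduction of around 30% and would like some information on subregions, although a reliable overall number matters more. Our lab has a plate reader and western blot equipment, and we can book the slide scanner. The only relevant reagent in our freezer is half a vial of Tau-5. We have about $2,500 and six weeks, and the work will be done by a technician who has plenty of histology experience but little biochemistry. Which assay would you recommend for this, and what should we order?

I'd use a human total tau sandwich ELISA on hippocampus from the frozen hemispheres. It should resolve a 30% change more reliably than staining or westerns, and a kit is manageable with little biochemistry experience. Eight per group gives roughly 80% power if variation between animals is about 20%.

Order the following, at approximate prices:

- Two same-lot ELISA kits, such as Invitrogen's human total tau kit, will cost $1,400. Confirm guanidine compatibility, and if your oligo also targets mouse tau, remember that this measures only the transgene.
- Guanidine hydrochloride, protease inhibitors, pestles and a BCA kit will cost $450.
- A biotinylated human-specific tau antibody, such as HT7, plus ABC and DAB reagents will take most of the remainder. Biotinylation avoids mouse-on-mouse background.

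Spend the first two weeks practising on spare brains, since dissection is the riskiest step. Let each hemisphere just soften on a chilled plate, remove the whole hippocampus and weigh it. Homogenise in about ten volumes of 5 M guanidine with 50 mM Tris, pH 8, mix for three to four hours at room temperature, then spin and aliquot. Guanidine matters because mild buffers leave aggregated tau in the pellet at this age.

In week three, use the first kit to test dilutions from 1:1,000 to 1:100,000, matching guanidine in the standards. Then run all sixteen samples blinded, in duplicate at two dilutions, on the second plate, and normalise to total protein. If the ELISA misbehaves, fall back on a Tau-5 western with total protein normalisation, precipitating the samples first to remove guanidine.

For subregions, stain three or four matched paraffin sections per mouse in one run, scan them, and measure CA1, CA3 and dentate gyrus in QuPath. Treat this as semiquantitative, and record hippocampal area too, because neuron loss in saline animals could mask some of the knockdown.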